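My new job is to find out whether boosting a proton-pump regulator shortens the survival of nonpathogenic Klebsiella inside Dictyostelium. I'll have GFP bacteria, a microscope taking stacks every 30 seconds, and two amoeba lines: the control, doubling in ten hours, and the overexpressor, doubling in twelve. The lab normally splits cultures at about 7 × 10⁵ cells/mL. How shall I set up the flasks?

I'm being asked to show that something efficient can become more efficient. That usually fails if the starting performance uses up nearly all the measurable range, because improvement has nowhere to register. If I take cells at splitting density, my control will be done in 3–5 minutes. I could spend weeks on a false negative.

So I need to slow it before comparing anything. The known way, though unexplained, is growth to 2–5 × 10⁶/mL, which gives a half-life of around 17 minutes and no obvious feeding problem. I'll try control harvests at 0.7, 2, 3.5 and 5 × 10⁶/mL, then lock in the lowest with a median of 15–20 minutes and healthy movement and uptake.

Equal seeding would leave my control denser, and so slower, faking the result I want. I'll seed each line at the target divided by 2^(t/d), with t the growth time and d its doubling time. For 3 × 10⁶/mL after 24 hours, that means 5.7 × 10⁵/mL for the control and 7.5 × 10⁵/mL for the overexpressor. I'll recount both at harvest.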